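How much does "no effect" tell you? In the worm C. elegans, sperm missing a certain chromatin mark reportedly produce sterile offspring only if the mother has particular defects in two genes, mes-3 and fem-2. No one knows why, and a cross using other mothers could suggest that the mark is unneeded.

In human cells, blocking splicing hinders the assembly of stress granules, probably because the messenger RNA that builds them runs short. Unstressed cells make almost none anyway, so the defect emerges only when a stressor is added. In each case, a negative result says little unless the enabling condition was present.

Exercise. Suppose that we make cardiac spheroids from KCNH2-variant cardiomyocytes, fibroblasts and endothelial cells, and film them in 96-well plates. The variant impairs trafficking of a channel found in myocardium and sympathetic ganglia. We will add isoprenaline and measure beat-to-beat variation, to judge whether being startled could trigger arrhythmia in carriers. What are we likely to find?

Solution. A broad conclusion is to be drawn from a model missing one participant in the real event. Where that participant supplies the decisive pressure, a vulnerability stays hidden. Nerve firing is the counterpart of the granule-inducing stressor, and the nerves' genotype may matter as the mother worm's does, though by no shared mechanism. The spheroids may well accelerate smoothly, leading us to understate the risk.

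For spheroids, that is only a forecast. What is known comes from engineered muscle rings, where KCNH2 variants can leave sympathetic neurons hyperactive. There, bath isoprenaline improves regularity, but driving the neurons provokes irregularity that survives propranolol.

Settle the matter by fusing variant-carrying sympathetic organoids to the spheroids, with all-control fusions to verify coupling and neuron-free spheroids to check for direct drug effects. Borrow the six-week co-culture used for rings as a starting point. Test 1 µM isoprenaline separately. For the neuronal challenge, add 100 nM atropine, begin filming, add 30 µM nicotine, and analyse the first 30 seconds.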